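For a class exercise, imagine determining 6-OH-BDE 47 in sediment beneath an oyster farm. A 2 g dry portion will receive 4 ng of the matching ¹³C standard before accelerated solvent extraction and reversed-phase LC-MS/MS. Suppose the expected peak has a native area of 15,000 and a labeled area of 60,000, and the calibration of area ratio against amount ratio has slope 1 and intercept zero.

**1. When does a hydroxylated PBDE measurement in sediment call for adding two peaks together?**

It does when the analyte is 6'-OH-BDE 100 and the method is accelerated solvent extraction with reversed-phase LC-MS/MS. Its native and labeled forms each give an additional, slightly earlier peak, a behavior known from one laboratory's practical work. The default for that congener is to locate both from the label, sum within each channel and report recovery.

**2. Does that apply to the oyster farm sample?**

No. The analyte and its standard are 6-OH-BDE 47, for which conventional isotope dilution performs well. The suggested causes of the extra peak, rearrangement of 6'-OH-BDE 100 or an isomer in its standards, both involve a compound that plays no part in this assay.

**3. What concentration should be reported?**

Use the expected peak in each channel. The area ratio is 15,000/60,000 = 0.25, and with a slope of 1 this is also the amount ratio. The portion contains 0.25 × 4 ng = 1 ng. Divide by 2 g and report 0.50 ng/g dry weight.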